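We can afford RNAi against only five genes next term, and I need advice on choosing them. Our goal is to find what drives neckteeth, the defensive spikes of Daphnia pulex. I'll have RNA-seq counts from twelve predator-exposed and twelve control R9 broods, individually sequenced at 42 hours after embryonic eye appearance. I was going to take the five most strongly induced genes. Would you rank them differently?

Make sure the ranking reflects the cue before spending a term on it. At your sampling age, R9 broods fall into two expression camps whose difference is larger than the cue's effect. If exposed broods are overrepresented in one, your top five could simply be that camp's signature.

Display the broods by principal components of the 500 most variable genes, overlaying treatment and the genes kkv and nvd1, which rise before molting. With comparable marker levels everywhere, keep your ranking. With no marker overlap between treatments, induction and altered timing are confounded, so try clocking molts in additional exposed and control broods before choosing.

If the markers follow a divide or continuum that both treatments share, build a second ranking. Use a camp with replicates of each treatment, or all broods for a continuum. Define a score as PC1 of the variance-stabilized marker counts, then test `~ score + treatment` versus `~ score` by likelihood ratio.

This ranking isn't necessarily truer, since correction can remove real targets. Report both, and give your first knockdowns to genes strongly induced in each.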